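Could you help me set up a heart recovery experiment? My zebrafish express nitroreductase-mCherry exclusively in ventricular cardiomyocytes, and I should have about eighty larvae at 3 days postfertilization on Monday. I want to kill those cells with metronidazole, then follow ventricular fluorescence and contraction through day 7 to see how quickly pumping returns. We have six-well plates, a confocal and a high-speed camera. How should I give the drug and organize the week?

Most people would start by putting metronidazole in the water, and for your fish that is the right choice. A bath exposes the whole larva, so the pattern of nitroreductase expression decides which cells are ablated. That causes trouble with a driver such as gfap, which is active in both the heart and the central nervous system. Your enzyme is present only in ventricular muscle. Drug that reaches the eye or brain finds no expressing cells to ablate.

Here is how I would run the week.

1. On Monday, sort the larvae for red ventricles and divide them at random between treatment and vehicle groups, with several wells for each.
2. Take baseline confocal images and short movies of the beating hearts. Save the acquisition settings for the later sessions.
3. Make fresh 10 mM metronidazole, which is 1.71 mg per mL, in embryo medium containing 0.2% DMSO. Mix until it dissolves and wrap the tube in foil. The vehicle is the same medium and DMSO without the drug.
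4. Transfer the larvae into their solutions and keep both groups in the dark at about 28 °C for 24 hours.
5. On Tuesday, rinse them through three changes of fresh medium and image again. This session gives you the extent of the injury at washout and starts the recovery clock.
6. Repeat the imaging daily through Friday, which is day 7, changing the medium as usual.
7. From each movie, calculate fractional shortening by subtracting the systolic ventricular diameter from the diastolic diameter and dividing by the diastolic diameter. Plot this and ventricular fluorescence against time for both groups.

The gap between treated and vehicle larvae measures the deficit, and the rate at which it closes answers your question about recovery. Go ahead with the 24-hour bath on Monday.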